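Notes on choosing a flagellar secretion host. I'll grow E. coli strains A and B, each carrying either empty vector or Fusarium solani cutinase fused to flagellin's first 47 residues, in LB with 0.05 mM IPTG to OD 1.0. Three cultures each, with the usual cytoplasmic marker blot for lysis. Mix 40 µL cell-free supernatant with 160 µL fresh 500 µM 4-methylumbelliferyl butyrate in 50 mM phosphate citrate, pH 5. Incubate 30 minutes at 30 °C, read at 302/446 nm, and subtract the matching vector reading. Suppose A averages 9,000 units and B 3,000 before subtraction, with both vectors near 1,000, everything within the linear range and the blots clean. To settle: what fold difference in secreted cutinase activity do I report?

Fluorescence comes from 4-methylumbelliferone released when the butyrate ester is cleaved. Within the linear range, and with equal volumes and incubation times, the signal above background is proportional to enzyme activity. Both strains are harvested at the same OD, so their supernatants are directly comparable.

The substrate isn't specific to cutinase, so could host esterases or the broth be contributing? They could, but each empty-vector supernatant contains the same LB and that strain's own enzymes, and undergoes the same spontaneous hydrolysis. All of that together comes to about 1,000 units in either host, and subtraction removes it. To distort the comparison, expressing the fusion would have to release substantially more host esterase than the vector does. The likely route would be lysis, and the clean marker blots argue against that. The vector readings are therefore suitable blanks.

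Strain A gives 9,000 − 1,000 = 8,000 units, and strain B gives 3,000 − 1,000 = 2,000 units. The raw ratio of three understates the difference because background makes up a larger share of B's reading. I'll show the three corrected values for each strain with their mean and standard deviation, and take the ratio of the means, 8,000/2,000.

I'll report about fourfold higher secreted cutinase activity from strain A than from strain B.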